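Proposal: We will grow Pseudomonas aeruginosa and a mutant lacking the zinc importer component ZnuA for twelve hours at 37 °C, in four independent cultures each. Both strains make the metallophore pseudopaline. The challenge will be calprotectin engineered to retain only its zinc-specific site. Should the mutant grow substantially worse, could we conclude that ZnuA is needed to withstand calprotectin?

Review: The claim concerns a natural protein, but the test uses a version with one function deleted. When a binder is made more selective, the substances it used to capture remain in solution, where they can create dependencies of their own.

Your variant leaves manganese and ferrous iron available. In Staphylococcus aureus, it can make a direct zinc importer look necessary when native protein doesn't, probably because those metals impede the alternative route through a broad-spectrum metallophore. ZnuA and pseudopaline form a similar pair, so I suspect that you could overrate ZnuA, although that needs testing in Pseudomonas.

The result would show only that ZnuA matters in the metal environment this variant creates, which can't be read as a weaker dose of calprotectin. Base the claim on wild-type protein, at doses spanning no inhibition to strong inhibition of the parent, and normalise each strain to its own protein-free growth. If supplies allow, add both single-site variants at equal concentration, matching their nominal zinc capacity. A defect confined to the zinc-only variant would point toward the freed metals, and should be reported separately from the wild-type result.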